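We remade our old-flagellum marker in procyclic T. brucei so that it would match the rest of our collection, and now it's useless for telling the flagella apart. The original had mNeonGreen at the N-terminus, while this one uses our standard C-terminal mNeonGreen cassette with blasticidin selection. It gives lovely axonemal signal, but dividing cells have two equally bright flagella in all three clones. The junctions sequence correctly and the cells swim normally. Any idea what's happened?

Most likely C-terminal tagging has let a normally late protein into the growing flagellum. The mechanism is uncertain, but I'd first suspect the gene's 3' UTR. Standard C-terminal cassettes substitute their own, whereas N-terminal tagging leaves it intact, and in trypanosomes it carries much of the control over expression level and timing. A protein normally made only after the flagellum is built could now be available during growth and load into both. Correct junctions and three matching clones fit that well, and neither good axonemal signal nor normal swimming excludes it.

The next possibility is that the tag masks a C-terminal signal for degradation or exclusion from the new flagellum. Less likely, the N-terminal tag created the original asymmetry, which an antibody on untagged cells would check.

To distinguish them, remake the C-terminal fusion with the native 3' UTR directly after the mNeonGreen stop codon and the blasticidin cassette beyond it. Include the whole downstream intergenic region to preserve RNA processing. If the asymmetry returns, it was the UTR and you have your marker. If not, suspect tag position and try a small epitope such as Ty at each end, keeping the native UTR. Compare lines in cells with two kinetoplasts, using unsaturated exposures, since saturation can also make flagella look equal.

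If you just need a working marker, go back to the N-terminal design, with blasticidin selection if that's what must match. Any other proteins in your collection whose timing matters deserve an N-terminal comparison, since equal brightness may reflect only the fusion's behaviour.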